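Seeing nearly every expected main ion, an analyst might assume that a metabolite mass spectrometry run was processed correctly. On some instruments, however, the default intensity filter strips out weaker related ions. The software needs those to calculate molecular masses, so compounds are detected but left unassigned.

A prion blot can mislead too. Disease-associated protein normally survives enzyme digestion in shortened form, but when dried on steel it can survive at its original apparent size, possibly because attachment protects it. Counting only shortened protein overlooks real contamination.

Both criteria were drawn around ordinary positives, and both consistently miss a particular sort of real signal.

**Exercise**

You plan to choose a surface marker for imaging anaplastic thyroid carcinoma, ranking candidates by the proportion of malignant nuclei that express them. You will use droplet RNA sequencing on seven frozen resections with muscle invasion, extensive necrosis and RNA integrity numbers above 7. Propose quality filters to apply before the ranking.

**Solution**

Filtering defines an acceptable observation in advance, and a narrow definition will remove valid outliers as a group. The customary 5% mitochondrial limit matches the intensity filter and the required size change. Nuclei from dying tissue match the weak ions and unshortened protein. Without them, a marker found in only part of the cancer could seem to cover it all.

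The ion filter can simply be switched off, but here some rejects really are debris, so keep a ceiling and seek independent evidence.

In necrotic tumors, much of the malignant compartment can be mitochondria-rich because of death in the tissue. Start with floors of 500 transcript counts and 300 genes, and a tentative mitochondrial ceiling of 50%. Subcluster high-mitochondrial nuclei, assess lineage and copy number, and test adjacent sections for cleaved caspase-3. Remove low-complexity clusters without a lineage, keep supported ones, and rank the markers both with and without them.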